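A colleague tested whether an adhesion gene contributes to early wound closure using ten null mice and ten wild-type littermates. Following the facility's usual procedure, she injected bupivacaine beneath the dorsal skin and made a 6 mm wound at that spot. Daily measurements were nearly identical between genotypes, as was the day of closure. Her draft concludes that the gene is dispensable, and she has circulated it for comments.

Repeat the comparison without bupivacaine before making that claim. Although every mouse received it, it can impede closure for days and abolish a real wild-type lead without altering the finishing day. Randomise both genotypes to saline or drug in parallel, with shared alternative pain control approved by the vet. Compare the genotype gaps in area under the normalised curves for days 0–5. A gap that shrinks as the drug slows wild types suggests masking. Published results conflict, so verify this locally. Until then, write: "No difference was detected under local bupivacaine, which may mask one; the gene's role remains open."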